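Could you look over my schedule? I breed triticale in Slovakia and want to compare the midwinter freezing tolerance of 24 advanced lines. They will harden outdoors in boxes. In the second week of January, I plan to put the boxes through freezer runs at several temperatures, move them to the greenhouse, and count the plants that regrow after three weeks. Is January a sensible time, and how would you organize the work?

January suits your question. Timing becomes a trap when fluorescence from frozen and thawed leaves is used to predict whether wheat or triticale plants will survive. In central Europe, that prediction is mostly weak in December and January and improves in February. You are freezing the plants themselves and counting regrowth, so you observe survival directly. Waiting would give you late-winter tolerance, which is not what you asked about.

Randomize the lines within replicate boxes, and include a hardy and a tender standard. Keep soil moisture even, and count live plants before freezing. Choose four or five temperatures that should span almost full survival to almost complete kill, and leave one set out of the freezer as a control. Cool slowly, monitor temperature at crown depth, and use the same holding time throughout. Thaw gently before moving the boxes to the greenhouse.

After three weeks, fit survival against temperature for each line and compare the temperatures that kill half the plants. Go ahead in the second week of January.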